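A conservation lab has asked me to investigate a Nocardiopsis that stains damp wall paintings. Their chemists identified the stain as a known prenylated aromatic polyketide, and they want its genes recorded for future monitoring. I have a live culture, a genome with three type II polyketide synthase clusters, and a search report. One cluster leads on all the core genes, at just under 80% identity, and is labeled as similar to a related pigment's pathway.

Before recording anything, I need to explain the prenyl group. The report compares conserved backbone enzymes, whose similarity says more about family history than about this stain. The responsible cluster could come last on every core gene and carry a quite different database label.

I'll take characterized aromatic prenyltransferases, plus enzymes for any other distinctive features, and query the full genome with tblastn. Then I'll check whether full-length hits gather beside an intact ketosynthase, chain length factor and acyl carrier protein. If they gather in a weaker candidate, that becomes my proposed source of the complete stain. I have no reason to imagine the leader passing it a backbone unless something essential is missing or an experiment says so. If the decorating genes don't separate the candidates, the origin stays open.

I can't assume this transfers to Nocardiopsis, since validation is narrow and other groups' findings are uneven. I'll compare expression of all three clusters in staining and nonstaining cultures, then request a ketosynthase knockout and complementation for whichever follows the color.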